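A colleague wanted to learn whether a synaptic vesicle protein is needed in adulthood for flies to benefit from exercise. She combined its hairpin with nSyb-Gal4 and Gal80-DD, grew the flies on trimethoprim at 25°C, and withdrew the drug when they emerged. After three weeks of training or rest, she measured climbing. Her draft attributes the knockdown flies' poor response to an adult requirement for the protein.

**Review.** These flies may never have built normal synapses. Gal80-DD restrains this driver incompletely at 25°C even with trimethoprim, and a final climbing score cannot date the damage.

She should repeat both genotypes with development at 18°C on 1 mM trimethoprim, switching to drug-free food at 25°C upon emergence. Before training, she needs day-1 climbing equal to control-RNAi flies, plus synaptic staining in larvae and young adults. Neither good eclosion nor an undetectable reporter can replace those checks, particularly as support for this regimen rests on very few lines.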